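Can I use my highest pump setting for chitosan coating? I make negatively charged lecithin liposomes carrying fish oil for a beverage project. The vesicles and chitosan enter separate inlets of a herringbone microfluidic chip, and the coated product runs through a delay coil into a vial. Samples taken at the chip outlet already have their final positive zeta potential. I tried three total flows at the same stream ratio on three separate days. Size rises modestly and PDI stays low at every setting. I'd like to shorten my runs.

Yes, provided the differences are small compared with what your product can tolerate.

There is a setup in which I'd distrust matching results, and that is dripping liposomes into a beaker of oppositely charged polymer. Vesicles that arrive early switch sign and are thought to grab the bare ones that follow. A whole series of drip rates can suffer about equally, so you would need to compare them with a sudden injection into well-stirred excess polymer.

Your chip carries each portion of liposomes downstream with its own supply of chitosan, and the charge has already reversed at the outlet. What lands in the vial is positive material joining other positive material. With no bare vesicles arriving there, you can choose the flow in the normal way.

1. Put diameter and polydispersity index (PDI) for each run beside the values for that day's uncoated liposomes. Count separate runs as replicates, and average repeated readings of the same cuvette.
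2. Calculate the increase over the uncoated values and compare flows within each day. Check that the highest flow isn't consistently worse by an amount you care about.
3. Verify that each product has a positive zeta potential. That shows chitosan has adsorbed, while size and PDI tell you about dispersion quality.
4. Make sure the highest setting is within the pressure ratings of the chip and fittings.
5. Do a full-length run at that setting and measure early and late fractions, in case the channel fouls. Get an electron micrograph too, because a few clusters can coexist with a good PDI.
6. Record the flow, stream ratio, concentrations and pH as your standard conditions. Your run time will be the total volume divided by the total flow.

If it passes, use the faster setting. Recheck if you change the chip or recipe, or go beyond the flows you tested.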